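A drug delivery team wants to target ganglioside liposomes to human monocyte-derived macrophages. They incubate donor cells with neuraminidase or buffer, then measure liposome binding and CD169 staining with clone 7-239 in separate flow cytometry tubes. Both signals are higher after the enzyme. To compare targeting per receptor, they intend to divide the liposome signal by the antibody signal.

**1. Does the brighter antibody signal establish more receptor?**

No. Sialic acids on the same cell can mask CD169 even from nanomolar 7-239, so removing them can improve access alone.

**2. What would the planned division do?**

It would cancel part of the real gain in liposome binding.

**3. How should the team judge abundance?**

They should stain separate aliquots with 7D2, which changes little on unmasking although it too blocks ligands. Nearly steady 7D2 alongside rising 7-239 indicates similar abundance. This pattern comes from one overexpressing line and needs validating across their donors.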